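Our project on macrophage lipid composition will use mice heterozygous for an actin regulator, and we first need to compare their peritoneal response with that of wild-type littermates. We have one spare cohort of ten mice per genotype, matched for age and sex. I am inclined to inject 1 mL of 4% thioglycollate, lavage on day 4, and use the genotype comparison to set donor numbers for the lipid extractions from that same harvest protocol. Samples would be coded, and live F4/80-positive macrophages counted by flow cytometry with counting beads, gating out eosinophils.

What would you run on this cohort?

Thioglycollate gives you mostly recruited, monocyte-derived macrophages, so a day 4 count combines recruitment, survival, retention and ease of recovery. An actin regulator could affect any of these, and more adherent cells might simply wash out less readily. That would be a problem if you were claiming a migration defect. For setting donor numbers, however, the recoverable yield is exactly the quantity you need, and you are measuring it with the harvest you will later use.

The same reasoning answers the objection that elicited cells differ from residents and carry material ingested from the broth. This will shape what the eventual lipid profiles mean, but counting resident cells or using another stimulus would predict the wrong yield. An earlier time point might reveal delayed recruitment, though it would halve your groups to answer a question that does not affect the donor calculation.

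The main counting hazards are already covered. Eosinophils are plentiful in these exudates and express F4/80, and you are excluding them. Beads give absolute numbers, coding protects the gating, and matched littermates limit background differences. Heterozygotes may well differ little from wild type, but that would be a usable result. If yields vary by about 30% between mice, which is my guess, ten animals will estimate each genotype's mean to within roughly 20%. This could miss a subtle phenotype while still being precise enough to plan harvests.

I would run the experiment as you describe it on all twenty mice, with 1 mL of 4% thioglycollate, lavage on day 4 and coded bead counts. Report live macrophages recovered per mouse and the genotype ratio with its confidence interval, then calculate donors for each genotype from the cells needed per extraction and the lower end of its estimated yield.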